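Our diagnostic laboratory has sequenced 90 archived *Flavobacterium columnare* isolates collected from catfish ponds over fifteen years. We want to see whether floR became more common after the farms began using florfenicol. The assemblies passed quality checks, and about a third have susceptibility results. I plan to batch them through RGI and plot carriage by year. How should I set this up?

Add `--include_loose` to every `rgi main` call. CARD's bitscore threshold can exclude an entire floR protein at 99% identity from the normal report, so the spread of one such variant could look like a flat line at zero.

Across all categories, shortlist protein homolog hits with identity of at least 80% and length within 80–120% of the reference, aligned over most of it. These are provisional limits, so plot the identities and see whether your threshold falls in a gap. Review intermediate matches and narrow bitscore failures by hand.

Screen all 90 assemblies with ResFinder as well, allowing imperfect matches. Plot an isolate as a carrier when both tools support an intact gene, using direct alignment for conflicts. Check flanking mobility genes and GC content for signs of acquisition.

Compare with the susceptibility results you have, and keep accessory-gene candidates for unexplained resistance out of the floR total. Label negatives "not detected", stating versions and thresholds. The miss rate in your species is unknown, so include a known variant carrier if possible.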